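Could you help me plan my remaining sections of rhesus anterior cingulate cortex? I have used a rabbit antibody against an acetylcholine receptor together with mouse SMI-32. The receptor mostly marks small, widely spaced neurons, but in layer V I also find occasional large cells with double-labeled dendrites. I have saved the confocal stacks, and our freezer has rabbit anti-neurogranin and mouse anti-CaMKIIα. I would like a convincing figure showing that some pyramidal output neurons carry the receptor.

Spend those sections on establishing what the large cells are. Besides pyramidal neurons, SMI-32 can reveal big multipolar cells that are likely to be interneurons. A receptor found only in interneurons could therefore give exactly your picture, with perfectly specific antibodies. For now, call them large SMI-32-positive neurons of undetermined type, and keep even "putatively pyramidal" out of the legend.

Begin with the images you have. If the receptor population is largely multipolar and the unmistakable pyramidal cells are blank, suspect that your large cells belong with the interneurons.

Next, connect each double-labeled dendrite to its cell body. Accept pyramidal morphology only where a pyramidal soma gives off one dominant apical dendrite toward the pia, taking care over its direction around the cingulate sulcus. Mark cells with several similar radiating dendrites as multipolar, and do not classify loose fragments.

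Your most valuable new stain is the receptor with mouse anti-CaMKIIα in the same area. If pyramidal neurons express the receptor, you should see overlap again. This pairing also lets you preserve your rabbit receptor antibody and its protocol. Using your rabbit anti-neurogranin could force a switch, and you would then need to show that the replacement still detects the large cells. Otherwise, missing overlap might simply reflect weaker staining.

Use the remaining tissue for GAD67 and parvalbumin, alongside the receptor and SMI-32 if compatible antibodies are available. A GAD67-negative soma will not rule out an interneuron.

Make your pyramidal figure if shape and CaMKIIα both support it. If the cells are multipolar and lack CaMKIIα, describe them as probable interneurons, adding "GABAergic" only with direct labeling. If the tests disagree, say that their identity is unresolved. The evidence for these lookalikes comes from just one receptor and their frequency is unknown, so either outcome is possible for yours.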